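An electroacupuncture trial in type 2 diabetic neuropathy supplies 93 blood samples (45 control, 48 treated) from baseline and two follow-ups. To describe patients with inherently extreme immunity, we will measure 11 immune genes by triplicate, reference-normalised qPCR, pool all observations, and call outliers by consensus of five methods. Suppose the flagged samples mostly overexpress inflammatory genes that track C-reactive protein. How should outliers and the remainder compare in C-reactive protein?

The comparison depends on what the flagged samples share. Outlier methods can select both tails, and a mixture of unusually high and low expressers might have an ordinary average C-reactive protein (CRP). Here, however, the flagged samples mostly overexpress genes that track CRP. Cancellation would require a substantial low-expressing group, which the supposition excludes.

A technical artefact is also conceivable, since a poorly performing reference gene can make every target look elevated. To erase the CRP difference, such errors would have to account for most of the flags. That is unlikely when the elevation is concentrated in inflammatory genes that follow an independently measured protein.

The more substantial concern is the word "inherently". The 93 samples span three visits, so they represent perhaps 31 patients if attendance was complete. Pooling them identifies extreme samples, which need not come from persistently extreme people. An infection or inflamed foot ulcer can raise inflammatory transcripts and lift CRP tenfold or more at a single visit, and such events are plausible in diabetic neuropathy. With only a few outliers, a few episodes could explain most of the group. Agreement among five methods would not exclude this, because all five see the same measurements. Transient inflammation would nevertheless reinforce the CRP difference, so it affects the interpretation without changing the direction.

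The outliers should therefore have higher CRP than the remainder, probably with some overlap and a right-skewed distribution. This largely follows from selecting on CRP-related genes and does not itself demonstrate inherently extreme immunity. That description would require the same patients to be extreme at baseline and both follow-ups, with intercurrent illness and treatment allocation taken into account.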